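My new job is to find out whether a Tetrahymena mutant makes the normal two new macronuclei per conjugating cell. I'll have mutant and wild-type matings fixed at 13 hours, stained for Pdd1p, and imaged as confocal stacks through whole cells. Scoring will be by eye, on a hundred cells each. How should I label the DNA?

One nucleus could hide behind another, but complete stacks will let me separate them.

The natural label is DAPI, which means relying on a single stain in nuclei whose contents don't all stain alike. That misleads when local faintness is taken for a local shortage of material. At this stage it could happen: Pdd1p bodies look dim with DAPI although they stain strongly with an anti-DNA antibody and probably concentrate DNA. The discrepancy is unexplained.

However, I am only counting whole nuclei. The nucleoplasm around the bodies still stains, and a nucleus with dark spots is still one nucleus. Nothing I record depends on how much DNA those spots hold.

I'll counterstain with DAPI as usual, identify new macronuclei by their Pdd1p, and step through each stack to tally them, scoring both strains the same way.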